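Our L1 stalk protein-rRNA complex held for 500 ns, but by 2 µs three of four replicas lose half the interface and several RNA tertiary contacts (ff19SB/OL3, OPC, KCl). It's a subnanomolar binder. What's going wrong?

Most likely it is the OPC water. With OL3, it can disrupt this interface and the RNA fold over microseconds, with either ff19SB or ff14SB, so changing only the protein force field is unlikely to help. A subnanomolar complex should generally stay bound for seconds or longer, and although individual contacts flicker, losing half the interface in three replicas is hard to believe. OL3 can underestimate tertiary contacts involving 2'-hydroxyls, and OPC's strong hydration probably weakens these and the interface further.

The next suspect is missing magnesium, if KCl is your only salt. Restore well-supported crystallographic Mg²⁺ with parameters matched to your water, since compact rRNA often depends on it. After that, check the construct for truncated helices that fray, missing residues and wrongly protonated interface histidines. Repair those and lightly restrain any cut helix ends.

The quickest diagnosis is the order of events in your existing runs. Plot individual interface and tertiary hydrogen bonds against time, using the surviving replica for comparison. If kink-turn or A-minor contacts open first, the RNA may be losing the shape that L1 recognizes, although the fold and interface can fail independently in OPC. Opening around a vacant metal site points to magnesium, while an interface that goes first points to the water or, less likely, protonation.

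I'd then restart from the crystal structure with those repairs, using ff14SB/OL3 in SPC/E with matching ions, which tends to preserve both fold and interface. Keep your current force field and water as a control. Run three or four replicas of each for the full 2 µs, tracking the same contacts throughout, since you know 500 ns hides the problem. If both fail, add HBfix at about 1-2 kcal/mol to the native hydrogen bonds that break first, because supporting a few can prevent the rest from following.

If you only need bound-state dynamics, weak flat-bottomed restraints or many shorter runs are reasonable fallbacks. Report the drift and any bias, and don't use restrained contacts as evidence of stability.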